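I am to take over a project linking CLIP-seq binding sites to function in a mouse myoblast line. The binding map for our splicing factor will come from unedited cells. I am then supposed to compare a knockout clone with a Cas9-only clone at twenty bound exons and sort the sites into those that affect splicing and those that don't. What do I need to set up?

The map and the functional test will use different cells, and I don't know that they contain equal amounts of the factor. Cas9-only clones of BCBL-1 lymphoma cells look functional with much less viral ORF57 than their parent line. My myoblasts may have no such gap, but checking costs one more culture.

I'll grow unedited cells beside both clones and blot against dilutions of unedited lysate. In all three, I'll assay the bound exons and several known targets by RT-PCR, calculating 100 × inclusion/(inclusion + exclusion).

Only negatives that carry our argument get more work. With a low control and only the unedited cells differing from the knockout, I'll try adding the factor back in steps up to the unedited level. Should splicing follow, I'll change to a control near that level. With a normal control, or identical splicing throughout, I'll try rapid depletion in unedited cells, since my blot can't tell me how they respond to sudden loss.

The unedited line goes into the first run, and no site gets called inactive from the clone pair alone.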